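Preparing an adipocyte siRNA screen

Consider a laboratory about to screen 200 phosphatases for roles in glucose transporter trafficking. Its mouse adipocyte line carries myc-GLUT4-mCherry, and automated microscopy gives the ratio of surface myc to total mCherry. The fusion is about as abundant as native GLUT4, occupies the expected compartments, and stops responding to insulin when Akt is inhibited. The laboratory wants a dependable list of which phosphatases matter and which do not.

None of these properties establishes sensitivity to knockdown. A well-behaved fusion can overlook genes that control native GLUT4, filling a screen with false negatives. The cause is unresolved and the evidence covers one construct, although even matched expression doubles total GLUT4.

Screening parental cells is preferable. Otherwise, begin by silencing roughly ten regulators, among them Rab10, Stx6, Stx16, Vps45 and Trarg1, to equal depth in both lines. Apply 0, 0.5 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. Detect surface myc in the reporter line and native surface GLUT4 in live, chilled, glucose-free parental cells using LM048. Co-stain transferrin receptor in both. Examine total GLUT4 separately, since a ratio can conceal protein loss.

Express signals as fractions of non-targeting controls, then fit, per cargo and dose:

reporter-line response = intercept + slope × parental response.

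A slope near one, with scatter no greater than replicate noise, qualifies the fusion. A flat GLUT4 slope alongside good transferrin receptor agreement implicates the reporter, whereas two flat slopes suggest transfection problems or noise. Confirm important negatives in parental cells.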